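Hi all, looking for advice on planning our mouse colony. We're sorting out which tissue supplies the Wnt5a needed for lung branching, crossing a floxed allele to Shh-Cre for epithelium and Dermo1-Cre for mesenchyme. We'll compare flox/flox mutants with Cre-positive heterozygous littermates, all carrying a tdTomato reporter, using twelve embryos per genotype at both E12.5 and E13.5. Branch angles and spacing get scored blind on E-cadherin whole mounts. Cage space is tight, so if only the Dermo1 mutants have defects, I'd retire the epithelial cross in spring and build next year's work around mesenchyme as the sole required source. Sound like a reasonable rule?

Abnormal branching in the Dermo1 mutants alone is what a purely mesenchymal requirement predicts, but the conclusion rests on two separate observations. The mesenchymal defect is unlikely to come from Cre toxicity or from disruption of the driver locus, because the littermate controls carry the same Cre allele. Blind scoring guards against expectation. Dermo1-Cre does act outside the lung, so altered chest shape could contribute to abnormal angles, but that would affect the interpretation of the mesenchymal phenotype without giving any reason to keep the epithelial cross.

Retiring that cross depends on the normal Shh-Cre lungs. Twelve embryos at each of two stages should reveal a substantial, reasonably penetrant defect. Shh-Cre also acts in foregut endoderm around the onset of lung budding, so late expression of the driver is not a strong concern. However, the same normal lungs would appear if the epithelium had retained enough functional Wnt5a.

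The tdTomato signal does not exclude this. It reports recombination at the reporter locus, which is often easier to recombine than the gene of interest, whereas a flox/flox cell must lose two separate copies. A uniformly red epithelium could therefore contain cells that still make Wnt5a. Because the protein is secreted, those cells could supply their neighbors and conceal a requirement. Incomplete deletion is only a risk, but it would produce exactly the result that triggers closure of the cross, and rebuilding it would take months.

Whole-lung measurements would be dominated by mesenchymal Wnt5a, so the test must resolve the epithelium. It can use embryos from the planned litters and needs no extra cages.

Before applying the rule, perform in situ hybridization with a probe confined to the floxed exon on E12.5 Shh-Cre mutants and controls. If epithelial signal is clear in controls and essentially absent in mutants, retire the cross and treat mesenchyme as the required source at these stages. If signal persists, keep a minimal cross and repeat with one null allele over the floxed allele before calling epithelium dispensable.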